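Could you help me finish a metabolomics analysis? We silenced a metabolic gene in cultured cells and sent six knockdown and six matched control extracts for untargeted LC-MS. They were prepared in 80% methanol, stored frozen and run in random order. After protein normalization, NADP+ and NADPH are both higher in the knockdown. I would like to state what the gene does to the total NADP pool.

Hold that statement until you have remeasured, because even the direction could be wrong. Both cofactors can degrade and interconvert during generic preparation. A knockdown may change the extract's chemistry, so losses and ion suppression need not cancel against controls. How often this reverses a result is unknown.

1. Check nicotinamide riboside, pentose phosphate intermediates and products of NADP-dependent reactions in your panel. Conflict is a warning, although agreement is not proof.
2. Grow five fresh replicates per group, plus protein wells. Old extracts cannot give back what they lost.
3. Remove the medium and immediately add cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid. After three minutes on ice, neutralize with 9 µL of 15% ammonium bicarbonate per 100 µL, since lingering acid destroys NADPH.
4. Centrifuge cold and run targeted LC-MS that day, using fresh curves for each form.
5. Spike each form separately into spare extractions from both groups. Check interconversion, and require recovery differences well below your effect.

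Report (NADP+ + NADPH)/protein from the validated assay, noting any disagreement with the panel.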